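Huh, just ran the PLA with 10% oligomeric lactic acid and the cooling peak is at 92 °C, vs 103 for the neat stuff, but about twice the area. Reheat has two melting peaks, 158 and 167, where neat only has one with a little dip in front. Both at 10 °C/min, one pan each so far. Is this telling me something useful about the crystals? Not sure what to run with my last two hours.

Yes, it suggests the blend crystallizes more fully, into crystals that reorganize on heating. The oligomer probably keeps the chains mobile to lower temperatures. Neat PLA would form the disordered α′ at 92 °C, but PEG can shift α formation below 100 °C, and your oligomer may or may not do likewise, so leave the form open. The 158 peak is likely the original crystals melting and recrystallizing, with 167 being the improved ones. The dip in neat PLA is typical of α′ converting to α, so both may be reorganizing in different ways.

I'd spend the first hour repeating the blend in a fresh pan of about 5 mg, since everything rests on one run. Keep the melt hold identical, ideally three minutes at 190 °C, because leftover nuclei shift the cooling peak.

Then cool that pan at 10 °C/min again and reheat at 30 °C/min, which takes about 25 minutes. If the lower peak grows at the expense of the upper one, that is reorganization during the scan. An unchanged ratio would favour two existing populations. Use any remaining time to repeat the neat cooling run.

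Afterwards, check the neat reheat for cold crystallization, which would confirm that it hadn't finished on cooling, and compare net enthalpies per gram of PLA. End each pan on a controlled cool and save it for WAXS, since DSC alone can't prove the crystal form.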